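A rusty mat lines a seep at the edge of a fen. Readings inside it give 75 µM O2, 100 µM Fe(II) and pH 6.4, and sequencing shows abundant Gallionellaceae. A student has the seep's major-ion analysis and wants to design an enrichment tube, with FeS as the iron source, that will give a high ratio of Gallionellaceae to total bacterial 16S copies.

The ratio reflects growth, which depends on the chemistry where cells sit. In liquid, iron oxidizers sink with their oxides, so they sit on the floor. An FeS floor is nearly anoxic, so source and landing place must be separate. Therefore, slant the FeS plug on a plain agarose base, leaving an exposed shelf. Oxygen declines downward, so begin with an air headspace. Measure at the shelf in uninoculated tubes, tuning plug size or liquid depth toward 75 µM O2 and 100 µM Fe(II). Cells also experience the salts, so copy the seep's major ions.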